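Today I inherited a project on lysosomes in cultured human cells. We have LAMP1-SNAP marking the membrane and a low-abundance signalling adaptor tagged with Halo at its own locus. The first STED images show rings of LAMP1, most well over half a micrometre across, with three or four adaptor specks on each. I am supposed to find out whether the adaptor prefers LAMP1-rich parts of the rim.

Correlating these channels straight away could wrongly suggest no preference. The specks locate the adaptor, but their pattern largely reflects chance labelling and detection, which drags r towards zero.

I will give LAMP1 the more densely labelling HaloTag and keep STED for its outline. I will record adaptor-GFP confocally first, collecting more molecules and photons per spot, then check registration and calculate Pearson's r along each STED contour. That answers the question only at confocal resolution. Support for this choice is qualitative and comes from yeast, so I will check profile reproducibility in our dimmest cells.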